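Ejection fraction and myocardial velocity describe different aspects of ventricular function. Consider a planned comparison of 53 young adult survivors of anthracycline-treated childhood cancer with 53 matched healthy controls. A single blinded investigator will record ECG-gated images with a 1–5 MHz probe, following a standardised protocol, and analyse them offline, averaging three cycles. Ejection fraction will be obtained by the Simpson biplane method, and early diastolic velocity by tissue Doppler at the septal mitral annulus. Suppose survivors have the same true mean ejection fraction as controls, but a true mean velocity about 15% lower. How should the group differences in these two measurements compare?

Your two measurements can reasonably diverge. Ejection fraction describes the proportion of blood expelled in systole, whereas early diastolic annular velocity, e′, reflects how quickly the ventricle lengthens as it relaxes. Relaxation can be impaired while ejection fraction is preserved.

The main concern is whether reading variability could obscure the difference. Simpson's method depends on tracing the endocardium and avoiding foreshortening, and repeat readings can differ by several percentage points. Septal e′ needs no chamber tracing, although sample placement, beam alignment and the choice of spectral edge matter. Your single blinded investigator removes variation between observers, while the protocol and three-cycle averaging reduce the rest. Remaining error should mostly add scatter without favouring either group.

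We can estimate how much scatter would matter. Taking a rough control e′ of 13 cm/s, a 15% reduction is about 2 cm/s. With a plausible standard deviation of 2 to 2.5 cm/s, including measurement error, 53 people per group give a standard error for the difference of about 0.4 to 0.5 cm/s. The deficit is therefore four to five standard errors. The overall standard deviation would need to approach 5 cm/s to make detection a coin toss, which is unlikely for this measurement. For ejection fraction, a rough standard deviation of five points gives a standard error of about one point.

You should therefore expect a clear reduction in septal e′ among survivors, around 15% or 2 cm/s, alongside similar ejection fractions, with group means usually within about two percentage points and no significant difference. Many survivors may still have individually normal velocities, but the group comparison should reveal a difference in diastolic function that ejection fraction misses.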